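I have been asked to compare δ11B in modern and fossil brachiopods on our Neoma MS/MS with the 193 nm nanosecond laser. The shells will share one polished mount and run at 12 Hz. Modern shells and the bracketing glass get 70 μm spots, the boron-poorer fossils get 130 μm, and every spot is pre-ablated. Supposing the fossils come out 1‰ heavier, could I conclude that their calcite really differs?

One of my groups would be sampled just as the standard is, and the other would not. A standard cancels only the bias it shares with the unknown, so anything introduced by a changed setting stays in the result, looking like a property of that group.

Here that group is the fossils. From plasma loading and older instruments I would expect their wider spots to read low, making a heavy result all the more convincing. But on this setup, carbonate δ11B rises when the beam is wider than the one on the glass. Coarser aerosol may be why, though that is untested. The error runs the same way as my supposed finding, so I could conclude nothing about the calcite.

Nor can I subtract it, since the evidence is thin and the slope varies with material. I need equal diameters, which work better here than equal ablated masses, even for material ablating twice as fast as glass. I will choose the spot from the poorest fossil, aiming for about 40 mV of 11B on 10^11 Ω amplifiers, preferably at 50–80 μm. Glass and all shells will then share that diameter, within 10 μm, along with fluence, repetition rate and mode. If the fossils truly need 130 μm, everything gets 130 μm, and I will recheck accuracy on secondary carbonates.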